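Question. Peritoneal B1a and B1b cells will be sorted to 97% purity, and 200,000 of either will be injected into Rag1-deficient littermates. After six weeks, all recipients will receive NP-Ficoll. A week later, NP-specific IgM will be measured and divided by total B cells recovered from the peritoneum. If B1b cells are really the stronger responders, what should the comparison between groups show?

Model answer. Antibody from the hosts is no concern, because Rag1-deficient mice have no mature B cells of their own.

The weaker point is that each group is named for what went in, yet measured after weeks of growth. A living population need not keep its composition. Members can change state, and a minority can overtake the rest: a 3% contaminant with a tenfold expansion advantage reaches 24%. If one group comes to resemble the other, the contrast between them fades.

Here the drift can be one-sided. B1a recipients can end up with both subsets, perhaps through CD5 loss or contaminant outgrowth, while B1b recipients stay mostly B1b. Antibody from CD5-negative cells would then be credited to B1a cells, and dividing by total B cells would not separate the contributions. The groups could therefore differ too little, or not at all. Results are mixed between laboratories, so this must be checked.

Count both subsets in every recipient, and relate specific IgM to each count. Collect paired serum and counted lavage. Gate B1 cells as CD19-positive, IgM-high, IgD-low, CD43-positive and CD23-negative, and only then split by CD5, setting the boundary with a staining control and intact wild-type cells. Multiply live lavage cells by each subset's fraction of live cells. If the sorted phenotypes have held, the group comparison stands. Otherwise, plot titer against each count. Stronger B1b responses should appear as titers that follow B1b numbers within both groups, and follow them better than total B1 numbers.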